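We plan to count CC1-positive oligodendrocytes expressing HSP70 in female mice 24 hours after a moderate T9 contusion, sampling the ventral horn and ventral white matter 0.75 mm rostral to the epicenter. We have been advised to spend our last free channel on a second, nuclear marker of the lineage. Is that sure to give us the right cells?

With CC1 alone you risk counting neurons, which stain in grey matter near the lesion at this time. Requiring nuclear SOX10 should exclude them, since neurons lack it, but this fix is not yet proven here. Use a non-mouse SOX10 antibody, and omit only CC1 on an adjacent injured section. If signal remains in that channel, claim only lineage identity, because precursors also carry SOX10. CC1 stays usable in sham grey matter and injured white matter. Add the marker, and wherever it cannot settle identity, report grey matter cells as unresolved and confine oligodendrocyte claims to white matter.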